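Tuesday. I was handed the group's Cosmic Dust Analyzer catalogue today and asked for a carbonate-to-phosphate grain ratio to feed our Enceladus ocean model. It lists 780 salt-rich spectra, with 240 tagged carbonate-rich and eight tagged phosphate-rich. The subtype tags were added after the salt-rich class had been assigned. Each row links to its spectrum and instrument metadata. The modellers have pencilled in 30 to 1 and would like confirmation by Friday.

Before dividing, I should ask whether both kinds had the same chance of entering this catalogue. Probably they did not. Whenever Na⁺ triggers acquisition, it is missing from the record. Carbonate grains get in anyway on their cluster peaks, but phosphate grains lack that fallback. So 30 to 1 could be close to three times too high.

I'll tabulate subtype against trigger mode and work out f, the impact-triggered fraction of all 780. If all eight phosphates are impact-triggered, f^8 tells me how likely that is by luck. If most are, I need the binomial tail.

If the link is strong, I'll recount both subtypes among impact-triggered spectra and divide those counts. Multiplying 30 by f would only approximate that, since carbonates may have their own impact-triggered share.

The mechanism hasn't been directly demonstrated, so I'll trim full spectra to start just past sodium and see which stay salt-rich. I'm also assuming equal readiness to trigger on impact. The modellers should run both ratios, knowing that eight grains leave wide uncertainty.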